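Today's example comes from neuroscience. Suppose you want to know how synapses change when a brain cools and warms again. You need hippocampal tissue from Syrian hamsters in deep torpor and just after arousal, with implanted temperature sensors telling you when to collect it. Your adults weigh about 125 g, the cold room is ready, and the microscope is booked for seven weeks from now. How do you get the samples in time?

Most of you would chill the room, shorten the day and fill the feeders. You would then wait about three months, because a well-fed hamster can afford to stay warm. Food shortage is what hurries it along.

So house them singly at 5 °C with eight hours of light and normal meals for three weeks. Don't rush this, since the brown fat that rewarms them probably needs that time. Keep them at 115–135 g, as those over 140 g often hibernate badly. Now take away the hoards, leave nests and water, and give 10 g, then 5 g the next day, then 3 g every day. Roughly ten days into rationing, expect torpor. Log temperature at least every 90 minutes, and confirm spontaneous rewarming before calling an animal a cycling hibernator.

Animals can die if arousal fails. You need specific approval, limits for rewarming and refeeding, five-minute daily breathing checks, and a veterinarian immediately if you see no breaths.

The timing comes from one laboratory, so pilot it with one food. And if underfeeding itself would confound your synaptic measurements, move the microscope booking and take the slow route.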